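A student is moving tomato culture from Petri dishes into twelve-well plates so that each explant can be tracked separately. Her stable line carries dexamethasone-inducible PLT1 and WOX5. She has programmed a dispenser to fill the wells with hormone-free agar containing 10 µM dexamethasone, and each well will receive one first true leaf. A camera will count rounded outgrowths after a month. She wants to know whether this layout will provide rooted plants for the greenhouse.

**Question 1. What most needs changing, and why?**

She should take the dexamethasone out of the agar and deliver it from a bead. In a well, as in a dish, tomato tissue on 10 µM medium becomes covered with globular structures that never reach the cotyledonary stage. Inducing a small patch starts fewer embryos, but they can develop into whole plants. The arrest may reflect competition or excessive transgene expression, though neither is proven.

**Question 2. How should she set up the cultures?**

1. Pipette 10 µl drops of sterile 1.6% alginate into excess 1% calcium chloride.
2. Soak the resulting beads for more than an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES, at pH 5.8.
3. Soak them again in the same medium plus 10 µM dexamethasone.
4. Fill the wells with agar lacking both hormones and dexamethasone, add the leaves, and set a bead on each upper (adaxial) surface.
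5. Check for embryos at about four weeks. Pick them once cotyledonary and grow them without inducer, expecting shoots roughly eleven weeks after induction.

Loading time, bead number and exposure are unsettled. She can begin with two hours in excess solution and one bead, left until embryos appear. If nothing responds, she can try fresh beads. If crowded globules stall, she can try removing beads sooner or loading less dexamethasone.

**Question 3. How will she know that it worked?**

She should count cotyledonary embryos and rooted plants per leaf, since the camera's tally of rounded outgrowths favors arrested cultures. Conversion rates for beads have not been measured, so she should reserve wells for solvent-only beads and a few for dexamethasone agar. Even success would not prove that localization is responsible, because a bead also lowers the total dose.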